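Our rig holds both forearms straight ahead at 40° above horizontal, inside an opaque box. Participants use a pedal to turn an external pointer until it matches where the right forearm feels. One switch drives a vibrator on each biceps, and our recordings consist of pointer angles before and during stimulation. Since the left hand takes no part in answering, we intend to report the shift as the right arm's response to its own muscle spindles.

Wire the vibrators separately, and measure with the left one on and off, both with parallel forearms and with the left rotated 90° outward at the same elevation.

The design follows from how a pointer setting arises. Vibration adds spindle activity, r on the right and l on the left, which signals a longer biceps. If the brain also consults the difference between arms, a simple model is:

Illusion = g × r + w × (r − l).

Here g weights the arm's own signal, and w depends on alignment. Subtracting the two-arm illusion from the one-arm illusion leaves w × l. With parallel forearms, expect this to be 2–3°, about a fifth of the illusion, which your present readings cannot reveal. Outward rotation almost abolishes it.

The subtraction requires a consistent r, so always vibrate the right arm and randomise at least three repeats of the four conditions. Spindles depend on their history, so begin with a three-second flexor contraction of both arms at 30–50% effort at the test angle. Take a baseline, apply 70–80 Hz at about 1 mm for 30 seconds, and take another setting during vibration. Rest until baselines recover, since most of the illusion can outlast vibration by 30 seconds.

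Each illusion is baseline minus vibrated angle above horizontal. Calculate each person's reduction in each posture, and test the posture-by-vibration interaction with repeated measures. Choose the sample size for 2°, using pilot variability in those paired differences.

A small w × l could also mean that rotation weakened l. Therefore have people judge the vibrated left arm in both postures, looking for similar illusions near 10°.

The model also predicts that removing l increases perceived extension. Vibrate both parallel arms, take a setting, then stop or continue left vibration for 30 seconds and measure again. Continuing controls for drift, and stopping should give about 3° more.

The mechanism is inferred, the necessary alignment is unknown, and the sizes rest on limited evidence from young men's right arms.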